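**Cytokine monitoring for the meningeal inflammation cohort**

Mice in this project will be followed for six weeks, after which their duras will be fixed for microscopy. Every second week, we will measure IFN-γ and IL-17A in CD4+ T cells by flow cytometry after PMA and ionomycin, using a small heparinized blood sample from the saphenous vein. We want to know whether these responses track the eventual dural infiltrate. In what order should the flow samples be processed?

Stimulate these cells in suspension, as usual. Processing order needs thought when cytokines are measured in cells from the mouse dura itself, where immune cell viability is substantially better after stimulating whole tissue and then digesting it. In this project the flow samples are blood, which needs no digestion, so there are no steps to swap and no comparison of orders to run.

1. Mix each sample gently with its heparin and process it promptly. Clots trap cells, and uneven delays add variation between animals.
2. Lyse the red cells, wash, and resuspend the leukocytes in RPMI with 10% fetal calf serum. Washing keeps lysis buffer out of the culture.
3. Divide each sample between two wells. Give one PMA, ionomycin and a secretion blocker at the lab's usual concentrations, and give the other the blocker alone. The blocker holds cytokine inside the cells, and the second well shows the background.
4. Incubate for 4 hours at 37°C and 5% CO₂. Keep this time constant across bleeds, because it affects how much cytokine accumulates.
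5. Wash and apply a fixable viability dye, followed by surface antibodies. The dye must go on before fixation to distinguish the cells that were already dead.
6. Fix, permeabilize and stain for IFN-γ and IL-17A. The antibodies cannot reach these targets through an intact membrane.
7. Acquire with consistent settings, gate on live single CD4+ T cells, and set the cytokine gates against the unstimulated well. This keeps the time points comparable. Add counting beads beforehand if absolute numbers are wanted.

Use this procedure at every bleed, and send the duras directly to fixative at the end of the study.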